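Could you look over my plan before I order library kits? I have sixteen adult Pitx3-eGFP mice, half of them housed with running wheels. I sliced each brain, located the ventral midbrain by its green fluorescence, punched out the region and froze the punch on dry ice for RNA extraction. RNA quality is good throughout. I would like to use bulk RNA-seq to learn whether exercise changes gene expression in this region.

Most people would make one library per mouse and compare the groups, and that is right here. Pitx3-eGFP causes trouble when sorted green cells are pooled as dopamine neurons. It also labels Dat-low neurons, roughly half non-dopaminergic, which adult isolation can turn from a small minority into a majority. Such pools need a second marker and comparison with sections. Your punches were frozen whole and your question is regional, so no such selection occurred. Balance the groups across library batches, run standard differential expression, and report the results for ventral midbrain tissue.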